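A method aimed at an entire cell population usually misses some members. If we forget them, we tend to give the population too little credit.

Consider human neural progenitors labelled with a fluorescent gene and transplanted into mouse brain. Some turn the gene off as they become neurons. Electrodes guided by fluorescence never sample those cells, so the graft may seem less developed than it is.

Or consider neutrophils, immune cells that release oxidants. Depleting most of them hardly protects an oxidation-sensitive implant, whereas disabling oxidant production in them and related cells does. The small remainder, continually replenished, possibly does enough damage unaided.

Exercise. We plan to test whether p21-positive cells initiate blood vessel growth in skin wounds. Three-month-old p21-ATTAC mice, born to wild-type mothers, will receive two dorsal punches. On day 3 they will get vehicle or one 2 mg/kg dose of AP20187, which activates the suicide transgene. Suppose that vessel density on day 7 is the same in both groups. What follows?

Solution. The inference requires that the cells were missing when needed, since any still present could supply the signal. Cells expressing too little transgene would evade the drug as dark neurons evade the electrode, and might suffice as residual neutrophils possibly do. These mice are heterozygous, and their cells are also untouched for three days. Excluding a role in vessel growth would be unjustified.

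Two particular facts guide the redesign. First, this dose can delay closure in homozygotes but not heterozygotes, probably because of caspase dosage. Second, wound edges make p21 from stored mRNA as soon as 90 minutes after injury, and ablation on day 3 can miss their contribution to closure. Other labs report varying outcomes, so confirm both locally.

Breed homozygotes for drug and vehicle, verified by genomic qPCR, and include heterozygotes for comparison. Dose shortly before wounding, keeping a separate day 3 cohort. Count p21-stained cells in dermis and epidermis separately 24 hours after dosing, and measure closure on days 1–3 before interpreting the vessels.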